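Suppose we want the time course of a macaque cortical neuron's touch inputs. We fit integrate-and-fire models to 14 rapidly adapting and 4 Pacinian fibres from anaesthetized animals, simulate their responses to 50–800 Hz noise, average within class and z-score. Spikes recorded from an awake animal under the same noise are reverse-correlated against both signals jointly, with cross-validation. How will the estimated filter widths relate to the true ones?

The estimated widths should be close to the true ones, and a substantial difference in width between the rapidly adapting and Pacinian filters should be recovered. The very finest features may be slightly smoothed.

A raw spike-triggered average would be broadened by each input's correlation with itself over time and contaminated by its correlation with the other input. Fitting both signals jointly, across all lags, divides out those correlations. Cross-validation then guards against fitting noise and can set the amount of regularization, which is the main source of any remaining smoothing.

We might wonder whether 14 fibres of one class and only four of the other can stand in for a neuron's real inputs, since fibres differ in sensitivity. To change the widths appreciably, a different sample would have to change the time structure of the averaged signal. Sensitivity mostly affects how many spikes a fibre fires, and z-scoring removes that overall scale. A more sensitive fibre does respond to some smaller deflections, and slightly earlier in each cycle, but fibres within a class have similar frequency tuning and lock to the same features of the noise. At a few hundred hertz, a fraction of a cycle is roughly a millisecond or less. Choosing other fibres might therefore shift a filter slightly or alter its height and predictive accuracy, but it should do little to a width of several to tens of milliseconds.

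Using fibres from anaesthetized animals is also reasonable, because their responses are set by skin mechanics and transduction at the receptor, which general anaesthesia leaves largely intact. The cortical spikes, which would be strongly affected, come from an awake animal.

We can therefore take the fitted widths as good estimates of how long each class of input influences the neuron's firing, including the integration that occurs along the pathway from fingertip to cortex.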